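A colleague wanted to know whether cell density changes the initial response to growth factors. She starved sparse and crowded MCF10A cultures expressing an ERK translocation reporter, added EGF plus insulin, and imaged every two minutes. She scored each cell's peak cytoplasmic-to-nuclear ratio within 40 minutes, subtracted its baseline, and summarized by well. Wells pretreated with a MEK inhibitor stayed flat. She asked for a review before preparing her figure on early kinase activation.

Her analysis is appropriate. Early scoring does cause trouble when Akt is read from a FOXO1-based reporter in starved MCF10A cells given these growth factors. Some of that reporter's first-hour export persists under Akt inhibition, so it needs a later scoring window validated with inhibitors.

Her cells carry an ERK reporter, which is specific during the early response as well as later. The flat traces under MEK inhibition support that reading in her own cultures. Discarding the first hour would remove the very response she set out to measure.

She should therefore keep her score, which is the maximum ratio between 0 and 40 minutes minus the same cell's median ratio before stimulation. She can take the median score for each well, average replicate wells, and compare sparse with crowded cultures across independent experiments. As in any density comparison, she should inspect a few segmentation masks to make sure that cytoplasmic measurements do not include neighboring cells. The figure can then go ahead, with the peaks described as early ERK activation.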